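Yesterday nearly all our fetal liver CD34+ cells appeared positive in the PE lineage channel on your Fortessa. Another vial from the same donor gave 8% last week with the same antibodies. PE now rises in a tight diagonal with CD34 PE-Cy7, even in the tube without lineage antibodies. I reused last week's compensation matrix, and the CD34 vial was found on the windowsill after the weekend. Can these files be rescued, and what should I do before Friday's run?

The CD34 PE-Cy7 has almost certainly degraded on the windowsill. Light damages the tandem so that it emits more in the PE channel, and last week's matrix undercorrects for that. The diagonal without lineage antibodies is the giveaway.

The files may be partly rescuable. Stain beads with the damaged vial, run them at yesterday's settings and recalculate the PE-Cy7 spillover. Alternatively, use yesterday's no-lineage tube, adjusting compensation until CD34+ and CD34-negative cells have matching PE medians, then use it to set the lineage gate. Compensation won't remove the extra spread, so dim lineage positives may remain hidden. If so, report CD34 and the unaffected markers, and repeat anything that depends on the lineage gate.

For Friday, get a fresh vial, titrate it if the lot differs, and run new single stains for every color, using the same tandem vial as in your samples. Include a PE FMO, and test the new antibody beforehand: its spillover into PE should be near last week's at the same voltages. If a replacement won't arrive, borrow CD34 in APC or another free channel.

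Keep the damaged vial dark, cold and clearly labeled until you've made the rescue control, then discard it, along with any cocktail made from it.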